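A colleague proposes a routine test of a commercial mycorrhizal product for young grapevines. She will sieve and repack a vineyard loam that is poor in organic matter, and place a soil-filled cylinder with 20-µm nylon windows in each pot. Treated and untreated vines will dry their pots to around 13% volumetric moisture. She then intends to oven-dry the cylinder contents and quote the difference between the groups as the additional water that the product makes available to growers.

The measurement is worth making, but the proposed claim assumes that the windows let water through unhindered. That is true in quartz sand at about 11–12% moisture. In drying loam, the mesh itself resists flow despite firm packing on either side. The likeliest explanation is a partial air gap, opened by shrinkage, which hyphae can span. The product could therefore look effective just by making up for an obstacle that no vineyard has.

The essential addition is a calibration. She should fill replicate cores with fungus-free vineyard loam, with and without mesh halfway up, and insert tensiometers 1.25 cm above and below that height. All cores should dry at similar evaporation rates through the intended moisture range. If mesh widens the potential difference, it is a barrier. The instruments give out at about −80 to −150 kPa, so anything drier is extrapolation.

Next, she should use the retention curve to turn the lower readings into expected cylinder moisture, with and without mesh, at each group's pot moisture. Both groups should be set against both expectations, and untreated cylinders should agree with the one that includes mesh. Should treated cylinders match the other, that would neither establish restored flow nor rule out an added benefit, since bigger vines use more water and calibration cores are not pots.

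She should also examine the soil alone, as the windows may hide structural benefits. This means removing the mesh from intact treated and untreated cores, resaturating them, and allowing 12–15 days to measure retention and conductivity by evaporation. Hyphae might decay in that time and obscure their effect. She should compare at both equal potential and equal water content, because better conductivity only at the latter is likely a legacy of stronger drying.

I recommend proceeding with these additions. If the mesh proves harmless, she needs no correction over the tested range. Otherwise, she must show both baselines or describe the result as particular to her cylinders.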